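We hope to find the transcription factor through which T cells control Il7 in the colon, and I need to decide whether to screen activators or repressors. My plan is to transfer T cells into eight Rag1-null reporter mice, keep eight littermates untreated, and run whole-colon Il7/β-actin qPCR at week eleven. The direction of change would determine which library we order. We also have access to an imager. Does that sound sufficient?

Your RNA will come from colons of different structure, since T cells thin the wall in these hosts. Il7/β-actin rises modestly after transfer while reporter light falls, so your two instruments could suggest opposite libraries. A screen assumes a change inside producer cells, which neither a bulk ratio nor total light demonstrates. Whether the rise comes from stronger expression, cell mixture or β-actin is unresolved.

Laboratories disagree on the pattern, so see whether your mice show it. At week eleven, image each excised colon before taking matched pieces for RNA and histology. Use two extra validated references, and set β-actin aside if only that ratio increases. Measure wall thickness in six to eight areas and Ki67 fractions in five to six crypts. Keep light, mRNA and epithelial size as distinct results.

Even agreement would not establish regulation per cell. I would next try nascent Il7 RNA in matched, sorted producers, a reasonable first attempt that hasn't been validated here. Hold the library order until you have those measurements.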